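Red light can change a blue-light circuit's output when it shares a cell with pREDawn

In E. coli carrying red-activated pREDawn and blue-repressed pCrepusculo, the blue circuit's reporter gives less fluorescence per OD without red light than with it. No connection between them is designed. If you treat the channels as independent, you could credit an effect to the wrong gene.

A possible explanation, which isn't established, is that the λ cI repressor in pREDawn's inverter suppresses the partner. By design, cI is highest without red light. Alternatively, pREDawn's strong output under red light may raise the partner's signal by changing growth or plasmid copy number.

Under either explanation, use inverter-free pREDusk for independent channels. With pCrepusculo or blue-activated pAurora, each reporter then responds only to its own color. Keep blue light moderate, because very strong blue may trigger either red circuit. Plan for red light to turn expression off, and expect roughly sevenfold lower maximal output than from pREDawn.

Then measure both reporters across a grid of red and blue intensities, from zero to your working maximum. A workable setup uses 624 nm and 463 nm light, pulsed together for 20 seconds on and 180 seconds off. About 8 µW/cm² of time-averaged red light fully activates pREDawn. The grid detects crosstalk without explaining it.

If you need pREDawn, run the grid in triplicate, and use the pair if each reporter follows only its own color. If red light shifts the partner, repeat separately with empty pREDawn-MCS and empty pREDusk-MCS to test whether your expressed protein is responsible. If the shift disappears with both, try lowering pREDawn's output and retest. If it persists only with empty pREDawn, the inverter is implicated, though not necessarily cI itself, so switch to pREDusk. If it persists with both, suspect the light or the shared sensor.

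This crosstalk is known for one pairing in strain CmpX13, with YPet on pREDawn and DsRed on pCrepusculo. Whether it extends to other strains, promoters or outputs isn't established. An inverter does not always disturb its neighbor, since pAurora contains a cI inverter yet leaves pREDusk unaffected. Pairing pREDawn with pAurora loses independence differently: both are designed to respond to cI, and strong expression of either needs both colors.

At moderate blue intensities, assuming independence is right for both pREDusk pairings. Alongside pCrepusculo, you can also still read pREDawn's own reporter as a red-light response, because moderate blue does not switch it on.

If both channels must be independent, choose pREDusk. Keep pREDawn only if you need red activation or its higher output and your pairing passes the grid.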